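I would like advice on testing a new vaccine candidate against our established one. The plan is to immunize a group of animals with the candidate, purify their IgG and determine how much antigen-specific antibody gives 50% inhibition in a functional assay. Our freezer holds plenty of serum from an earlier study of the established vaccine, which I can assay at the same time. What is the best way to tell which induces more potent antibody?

Give the established vaccine again, on its original regimen, within the new study. Randomize one batch of animals among candidate, established vaccine and negative controls, and assay them together.

Rabbit cohorts receiving the same viral-vectored malaria vaccine can differ two- to threefold in potency per microgram, even with stored sera reassayed. The evidence is thin, the cause unknown and other systems uncertain, so take the precaution regardless.

Run your frozen sera separately to check assay stability and look for a shift in your own animals. Judge the candidate only against its concurrent comparator.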